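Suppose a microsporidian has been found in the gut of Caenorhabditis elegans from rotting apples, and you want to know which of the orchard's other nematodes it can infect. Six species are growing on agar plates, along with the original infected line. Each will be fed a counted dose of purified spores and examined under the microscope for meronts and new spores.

The usual approach is to freeze one batch and check it on C. elegans, but this can hide hosts. Storage at −80°C can leave spores able to infect a permissive control yet unable to infect a barely susceptible species. Instead, keep the parasite in live worms, and purify, filter, count and plate spores on the same day, at equal doses. Call no species uninfected until it has received fresh, never-frozen spores. Evidence for the loss is thin. To check it, test one preparation on your least susceptible host before and after storage.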